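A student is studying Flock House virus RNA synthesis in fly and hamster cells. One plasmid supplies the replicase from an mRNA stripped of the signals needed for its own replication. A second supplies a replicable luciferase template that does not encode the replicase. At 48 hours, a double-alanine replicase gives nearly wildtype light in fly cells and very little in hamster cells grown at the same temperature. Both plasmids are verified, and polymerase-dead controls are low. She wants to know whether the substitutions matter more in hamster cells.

Compare mutant with wildtype within each cell line, and treat the result as the activity of the mutant protein.

**Question 1. When would a normal signal in only one host be misleading, and does that apply here?**

It can mislead when the mutation lies on the RNA being copied, as in a self-amplifying replicon. Polymerase errors can then produce revertants that take over within two or three days, so RNA from the permissive cells needs sequencing before any interpretation.

In this experiment, the substitutions are encoded on an mRNA that cannot replicate. The cells keep making that message from verified DNA, while the viral enzyme copies a separate reporter. Errors in the reporter cannot restore the replicase residues. Wildtype replicase has no route to taking over, so a search for revertants is unnecessary.

**Question 2. How should she calculate the effect?**

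First, she should confirm that the readings are in the linear range and normalize for transfection efficiency. Second, she should check that wildtype is well above the polymerase-dead background in both lines. Third, she should calculate the following for each line and experiment:

Relative activity = (mutant − polymerase-dead) / (wildtype − polymerase-dead).

Fourth, she should compare these values across independent transfections and report their uncertainty. Finally, she should blot for the replicase, because a protein that accumulates poorly in hamster cells would also give less light.

**Question 3. What can she conclude if the difference remains?**

She can conclude that the substitutions impair activity more in the hamster line under these conditions. She should note how strongly wildtype performs in each line, since a general defect can look worse where the assay is weak. Lowering the replicase plasmid dose will show whether excess enzyme masks a defect in fly cells. If the contrast persists, investigating host factors is a sensible next step.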